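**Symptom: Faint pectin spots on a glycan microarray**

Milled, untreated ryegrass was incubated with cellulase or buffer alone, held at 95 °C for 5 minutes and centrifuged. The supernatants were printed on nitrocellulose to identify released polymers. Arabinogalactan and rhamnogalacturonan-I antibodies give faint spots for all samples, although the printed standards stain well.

**Likely cause:** Heating can strip much of these signals from the liquid, probably by precipitating protein-bound glycans. Buffer controls that were also heated cannot reveal this.

**Remedy:** Repeat the digests and end them with 5 minutes on ice. Spin at 4,000 × g for 15 minutes at 4 °C, filter cold (0.2 µm, low-binding), and snap-freeze for storage at −80 °C until printing. The loss may vary with tissue and buffer, so print heated and unheated no-enzyme controls together. Restore heating only for antibodies whose signals match within replicate variation.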